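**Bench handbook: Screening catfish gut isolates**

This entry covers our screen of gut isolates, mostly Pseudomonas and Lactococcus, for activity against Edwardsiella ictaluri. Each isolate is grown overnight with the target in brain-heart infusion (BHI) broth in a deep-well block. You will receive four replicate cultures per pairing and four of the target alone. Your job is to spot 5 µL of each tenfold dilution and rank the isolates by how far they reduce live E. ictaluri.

A quick ranking from plain BHI plates could put a good inhibitor last. The target can grow there in patches instead of colonies, and catalase-positive isolates may rescue it locally, raising its count relative to controls.

1. **Make all counting agar with 100 U/mL bovine liver catalase.** This restores individual colonies, probably by clearing peroxide.
2. Add fresh, filter-sterilized enzyme at 45–50 °C, pour immediately, and keep plates cold and dark. Heat ruins catalase, and light can generate peroxide.
3. Try the pure target with and without enzyme, because the evidence covers only one strain. Look for separate colonies declining about tenfold per dilution.
4. Plate each isolate alone to learn whether it resembles or could swamp the target. If so, add a selective agent and check recovery against nonselective agar, with catalase in both. A plain BHI reference could hide losses.
5. Spot pairings and controls on one batch so that recovery is comparable. Incubate at 30 °C and reinspect at 48 hours to catch late colonies.
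6. Rank from stable counts of separate colonies, since patches cannot be counted. CFU/mL equals mean count × dilution factor ÷ 0.005 mL.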